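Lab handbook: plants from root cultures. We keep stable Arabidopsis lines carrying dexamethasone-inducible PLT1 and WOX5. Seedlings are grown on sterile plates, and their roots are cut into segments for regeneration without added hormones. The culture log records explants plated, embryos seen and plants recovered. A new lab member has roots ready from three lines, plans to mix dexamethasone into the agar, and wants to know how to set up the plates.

Go ahead with dexamethasone in the agar. That approach causes trouble in stable PLT1/WOX5 tomato lines, where 10 µM throughout the medium covers explants with globular structures that fail to mature. Tomato therefore gets its inducer from an alginate bead on the upper leaf surface. These explants are Arabidopsis roots, which regenerate on inducing medium, so beads are unnecessary.

1. Pour hormone-free medium containing 10 µM dexamethasone. The induced genes supply the signal to regenerate.
2. Lay the root segments flat on the agar, so that they can take up the inducer.
3. Put a few segments from each line on solvent-only medium. These reveal any growth that occurs without induction.
4. Leave the roots on dexamethasone, or move them to inducer-free medium after five to seven days. Both schedules work, but use the same one for all three lines to keep them comparable.
5. Grow on the regenerants and log rooted plants per explant, because early structures alone do not show that a culture can yield plants.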